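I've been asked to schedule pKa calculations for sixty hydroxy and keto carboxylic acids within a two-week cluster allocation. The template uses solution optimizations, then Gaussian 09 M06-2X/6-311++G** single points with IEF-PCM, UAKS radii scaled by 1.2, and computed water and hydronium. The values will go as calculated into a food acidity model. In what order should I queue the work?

Every result will rest on one uncalibrated comparison between a neutral molecule and an ion in a dielectric cavity. An added negative charge swells the electron cloud, leaving more of it outside the cavity. Any fault in accounting for that portion would recur throughout the batch, and the results would still look consistent with each other.

My carboxylates are the vulnerable side of each comparison. This template can overestimate amino acid pKa values by around two units, probably partly for that reason. If these acids behave likewise, the food model will underestimate dissociation. I don't know that they do, so I need to find out early.

For amino acids, the better unfitted choice is D-PCM with escaped-charge compensation, worth about half a unit to a unit of error, and no better if the compensation is omitted. The first two days therefore go to known analogues, including glycolic, lactic and levulinic acids, under both models. The alternative needs `SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`, the same moderate basis, and its own water and hydronium. All sixty optimizations can run meanwhile, since both methods share them. I'll hold the production single points until the signed errors show which to use.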